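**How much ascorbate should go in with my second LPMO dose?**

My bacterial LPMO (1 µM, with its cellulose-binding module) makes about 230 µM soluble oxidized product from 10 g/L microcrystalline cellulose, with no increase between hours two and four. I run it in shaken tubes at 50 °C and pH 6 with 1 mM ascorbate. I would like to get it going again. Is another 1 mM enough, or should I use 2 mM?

Try none first. At about one ascorbate per cleavage, your soluble product accounts for only a quarter of the original supply. The enzyme can die while enough reductant and cellulose remain for a restart, even after four hot, aerated hours. More ascorbate can lower the yield, probably through peroxide damage.

The penalty depends on the enzyme, so split your suspension and add 1 µM copper-loaded LPMO, 1 mM ascorbate, both, or neither. Compare dilution-corrected product after about 20 hours. Include ascorbate only if the combination beats enzyme alone.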